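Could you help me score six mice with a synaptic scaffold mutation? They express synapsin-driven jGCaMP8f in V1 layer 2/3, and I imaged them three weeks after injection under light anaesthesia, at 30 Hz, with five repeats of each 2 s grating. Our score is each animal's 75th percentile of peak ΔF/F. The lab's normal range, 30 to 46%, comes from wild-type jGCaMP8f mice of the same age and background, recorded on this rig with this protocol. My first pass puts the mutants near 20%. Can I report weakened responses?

Yes, provided the difference holds after the routine analysis below. Compare the mutants directly with your existing range.

A low score can mislead when the norm was built with another indicator. With gratings at 30 Hz, jGCaMP8f gives only about 0.4 times the peak of jGCaMP7f, despite its larger single-spike response. Brief peaks fall between frames, and signals probably build up less during spike trains. Healthy jGCaMP8f mice therefore look impaired against a jGCaMP7f norm. Your range already comes from jGCaMP8f at the same frame rate and with the same stimulus, so it includes those effects and needs no conversion.

1. Confirm that the mutant recordings pass your usual checks for motion, window clarity, expression and anaesthetic depth.
2. Process both groups with one script. Subtract 0.7 times the neuropil signal, then calculate (F − F0)/F0, taking F0 as the mean over the 0.7 s before each grating.
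3. Identify cells with a stimulus-evoked increase by one-way ANOVA at P < 0.01. Use five trials and the same inclusion rules throughout.
4. Take each included cell's peak during its preferred grating, and calculate the 75th percentile within each mouse. If the wild types were originally processed differently, recalculate their range this way too.
5. Plot each mutant against the normal range, and compare the groups with mice as the replicates. Report the difference and its confidence interval.
6. Compare responsive fractions as well, since an amplitude score among responsive cells can overlook cells that have stopped responding.

If the mutants remain near 20%, they are well below the appropriate limit, and you can report reduced visually evoked calcium responses. Whether that reflects fewer spikes or altered calcium handling is a separate question, but the choice of indicator does not account for the difference.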